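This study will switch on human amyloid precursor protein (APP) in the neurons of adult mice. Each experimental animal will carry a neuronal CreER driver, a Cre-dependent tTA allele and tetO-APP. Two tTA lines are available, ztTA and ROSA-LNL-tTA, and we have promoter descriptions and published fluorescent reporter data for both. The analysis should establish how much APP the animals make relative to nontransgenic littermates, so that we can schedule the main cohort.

Build the first cross with ROSA-LNL-tTA, and make colony expansion conditional on detecting human APP. The planning estimate is two to three times endogenous APP. For ztTA, assume no added protein. Its stronger CAG promoter and better reporter performance cannot be scaled into a forecast, because a converter can fail completely in a new cross.

The pilot will use about four mice in each of five groups: nontransgenic, responder only, converter plus responder, untreated heterozygous triples and tamoxifen-treated triples. After checking tamoxifen tolerability, we will induce at eight weeks and harvest two weeks later.

The primary outcome is the presence of transgene on a 6E10 blot that includes a known positive lysate. We will then measure total APP with Y188, dividing each APP/GAPDH ratio by the nontransgenic mean ratio. A value of 1 means nothing was added. Untreated triples will measure leak.

Absent expression will prompt assays of stop-cassette excision and tTA transcripts. The converter preference rests on one laboratory's evidence, so the pilot is required for either line.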